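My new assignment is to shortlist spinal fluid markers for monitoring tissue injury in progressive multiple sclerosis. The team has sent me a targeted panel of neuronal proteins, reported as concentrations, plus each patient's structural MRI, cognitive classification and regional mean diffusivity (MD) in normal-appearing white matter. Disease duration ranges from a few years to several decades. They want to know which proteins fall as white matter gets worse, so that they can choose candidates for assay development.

The standard move would be to rank proteins by their negative slopes against MD, but that could reward whichever ones are most sensitive to ventricular size. These patients' ventricles will probably vary widely. More fluid may dilute a protein, and fluid sharing a voxel with white matter pushes MD upward, since its diffusivity is roughly four times as high. I can't count on a fractional anisotropy cutoff or a white matter volume term to remove that pairing.

I'll start by extracting total ventricular and intracranial volumes. Regressing the former on the latter and standardizing what remains gives me V, enlargement beyond what head size predicts. Next I'll look at how V tracks every concentration and every regional MD.

Then comes the part that decides the shortlist. For each protein in each region, I'll fix the set of patients with complete data and fit MD ~ protein + age + sex + disease duration + lesion volume. I'll add V and fit again. I can't test one representative protein and assume the panel behaves alike.

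The team gets both coefficients, both confidence intervals, and attenuation calculated as 1 − (coefficient with V / coefficient without V). If an estimate stays put while its interval widens across zero, I have lost precision, which is different from losing the effect. I'll also redo the comparison in the cognitively unimpaired patients alone.

Candidates whose slopes persist can be labeled as associated with MD independently of ventricular size. For those that fade markedly, I'll write that the link can't be told apart from enlargement. They may still be real markers, because atrophy is part of this disease. If segmentation proves impossible, I must list dilution and partial volume as untested explanations.

I am borrowing this reasoning from thin evidence in aging, so I should check it here. Eroded masks would probe the imaging side, and ratios to a similarly diluted reference protein would probe the concentration side.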